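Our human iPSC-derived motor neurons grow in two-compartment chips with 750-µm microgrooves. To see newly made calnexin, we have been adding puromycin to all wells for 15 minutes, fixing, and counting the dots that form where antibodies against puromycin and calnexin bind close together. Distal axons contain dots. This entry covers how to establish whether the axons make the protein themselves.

1. Repeat with puromycin only on the axons, then fix immediately. Labelling cell bodies can produce signal 750 µm away within 15 minutes, so existing dots have no established origin.
2. Keep the treated side at lower volume, so flow opposes leakage.
3. Image those chips' cell bodies. They must be virtually blank, or isolation failed.
4. Pulse only the somatic side of sister chips identically. Somatic dots confirm labelling, and axonal dots measure crossover.
5. Compare axonal densities. Axon-only labelling supports local synthesis if it exceeds inhibitor-pretreated background, more strongly if it also exceeds crossover.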